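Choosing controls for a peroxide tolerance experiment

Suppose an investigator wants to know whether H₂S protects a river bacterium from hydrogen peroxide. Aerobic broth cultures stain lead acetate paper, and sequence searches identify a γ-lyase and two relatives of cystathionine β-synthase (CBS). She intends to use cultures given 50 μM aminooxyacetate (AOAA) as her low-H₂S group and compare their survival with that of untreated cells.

That group may actually have more H₂S, which would invert her conclusion. Bacterial CBS relatives are frequently cysteine synthases, which remove sulfide even in rich media. AOAA can raise release, apparently by disabling CysK while production continues elsewhere. Before assigning groups, check the annotations, and anticipate an increase if the enzymes use O-acetylserine and sulfide. Because this behavior is established in only one species, measure sulfide per unit cell density in treated and untreated cultures before adding peroxide. Interpret survival against those measurements, and consider a verified γ-lyase deletion for the low-H₂S group.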